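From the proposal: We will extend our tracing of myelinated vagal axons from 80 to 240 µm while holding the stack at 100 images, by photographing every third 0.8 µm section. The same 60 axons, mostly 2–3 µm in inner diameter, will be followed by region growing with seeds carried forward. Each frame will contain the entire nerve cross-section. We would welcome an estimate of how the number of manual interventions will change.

Colleague's comments: Readers may fear that axons will leave the field over the longer run, but whole-nerve frames rule that out.

Holding the image count constant conceals a change in the distance bridged by each automatic step. Tracking by inherited position gets harder as successive views become less alike, particularly for objects with little interior to aim at. Equal numbers of images therefore need not mean anything like equal effort.

Your axons fall below the roughly 4 µm diameter where failures concentrate, probably because small excursions carry them clear of the seed. Tripling the length would itself triple the interventions, and tripling the spacing multiplies that by about 1.45. Expect four to five times the present count, treating this as a guide, since the factor is not established across nerves or programs.

I recommend photographing and tracing all 300 sections. With axons this small, skipping increases the total corrections for a given length, so the larger stack should hold the increase to about threefold. If photography is the constraint, 1.6 µm spacing halves it at a price of roughly 35% more corrections. Measure that price on a short stretch with the same axons before accepting it, and otherwise write 0.8 µm into the proposal.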